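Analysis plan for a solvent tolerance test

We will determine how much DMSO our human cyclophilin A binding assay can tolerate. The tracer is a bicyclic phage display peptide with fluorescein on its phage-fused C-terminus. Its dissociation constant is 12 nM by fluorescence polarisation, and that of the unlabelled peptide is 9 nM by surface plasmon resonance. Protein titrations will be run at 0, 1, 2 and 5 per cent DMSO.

Polarisation rises when a rapidly tumbling tracer binds a larger protein, so each curve reports on the peptide with its dye attached. This can mislead when the conjugate behaves very differently from the free peptide. A label on the phage-fused C-terminus can cost a hundredfold or more in apparent affinity compared with an N-terminal label, an effect of unknown frequency outside the one E. coli PBP3 binder that shows it.

Our labelled and unlabelled affinities agree as closely as two different techniques can be expected to. The C-terminus is therefore a sound position for this dye, and the test needs no second conjugate.

We will run three independent titrations at each DMSO level, holding tracer concentration, temperature and incubation time constant and including solvent-matched tracer-only wells. Each curve will be converted to anisotropy and fitted to a one-site model allowing for depletion. We will proceed with the existing tracer and adopt the highest DMSO level that keeps its dissociation constant within twofold of the solvent-free value and preserves 80 per cent of the signal window.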